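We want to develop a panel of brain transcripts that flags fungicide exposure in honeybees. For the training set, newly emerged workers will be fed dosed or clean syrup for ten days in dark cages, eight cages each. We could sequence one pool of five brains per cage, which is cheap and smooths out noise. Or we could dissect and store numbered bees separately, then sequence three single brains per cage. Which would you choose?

Both options begin with animals that share an age but needn't share a developmental stage. If the stages differ sharply, a pool largely reports the proportions that went into it, and those proportions wander from sample to sample. Once the tissue is mixed, you can't go back and match the individuals.

Your panel will learn whatever separates the training groups. If the dosed pools happen to hold more early maturers, it may become a test for maturity, and later flag perfectly clean foragers as exposed.

Take the second route, and use the stored bodies. Even in an unlit incubator, a cohort contains both nurse-like and forager-like workers by day 8, in shares that vary widely among cages. That distinction can reach around ten times as many brain genes as manipulating the gut microbiota, so it could easily rival your fungicide.

Dissect more bees than you'll sequence, taken at random, noting body weight, gut weight and a blind hypopharyngeal gland score. Extract each unwashed, gutted abdomen in hexane for ten minutes and profile its hydrocarbons. Cluster these with profiles from hive nurses and foragers, checking that the forager-like cluster is lighter and has smaller glands. If exposure shifts the share of that cluster, sequence a random selection and assess markers with and without adjustment. Otherwise, give the dosed and clean sets the same mix of states, and favour transcripts that respond with state accounted for.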